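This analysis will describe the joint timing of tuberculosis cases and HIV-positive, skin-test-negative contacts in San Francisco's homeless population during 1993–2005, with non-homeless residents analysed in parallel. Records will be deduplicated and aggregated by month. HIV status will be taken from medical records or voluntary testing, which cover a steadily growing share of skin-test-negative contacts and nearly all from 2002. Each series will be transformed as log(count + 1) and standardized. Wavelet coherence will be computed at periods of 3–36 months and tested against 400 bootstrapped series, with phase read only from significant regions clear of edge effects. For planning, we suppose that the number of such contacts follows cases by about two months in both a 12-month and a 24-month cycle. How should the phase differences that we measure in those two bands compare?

What I'm measuring is the offset between two recorded oscillations, as a fraction of their period. The contact series reflects both real numbers and how many people have a known HIV status, so could growing coverage move its peaks? Coverage multiplies the count, and the logarithm turns that into an approximately additive trend. A steady rise over nine years lies mostly outside the 12- and 24-month bands. Sparse early counts could weaken coherence, but appreciably shifting phase would require coverage to fluctuate at those periods, which nothing here suggests.

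I also wonder whether contact tracing could supply the signal, since finding a case prompts a search for contacts. Without any biological link, I could still see coherence at the investigation delay. That limits causal interpretation, but the aim is to describe timing. With no coupling at all, I'd expect only scattered significant patches with inconsistent phases, apart from any shared seasonality.

Phase equals 360° times lag divided by period, so I expect contacts to trail cases by about 60° (π/3) in the 12-month band and 30° (π/6) in the 24-month band. The annual phase difference should be about twice as large, with the same sign, and both represent the same two-month delay.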